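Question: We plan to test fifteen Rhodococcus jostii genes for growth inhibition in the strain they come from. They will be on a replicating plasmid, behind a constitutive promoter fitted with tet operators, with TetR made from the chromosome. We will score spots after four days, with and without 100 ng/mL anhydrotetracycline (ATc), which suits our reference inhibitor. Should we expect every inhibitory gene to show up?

Best answer: Most people would ask about foreign codon usage, but these genes are being expressed in their own host.

I would look instead at the use of one stimulus, validated on one responder, to classify fifteen others. Responses have different thresholds, and a system just short of its own can look entirely indifferent. Embryonic neurons show this on stripes of a guidance protein. A coating that repels one population leaves another evenly scattered, yet the second gathers on stripes made five times stronger.

Your equivalent of the coating is the amount of protein made after induction. Expect potent inhibitors to appear, while any that need more protein may be filed as harmless. In mycobacteria, induced cells can make less protein than cells with no TetR, and even 200 ng/mL ATc with reduced repressor can miss an inhibitor. Whether Rhodococcus does the same needs checking, and a dose series alone would not settle it.

Use transformation itself as a second assay. Put equal amounts of all fifteen plasmids into one batch of cells without tetR, with empty vector, your reference inhibitor and a no-DNA control. Transform the TetR strain too, without ATc, to exclude bad DNA. Divide each construct's colonies per microgram by the empty vector's in the same host. Borrow the mycobacterial cutoff of about 0.01 until you know your own scatter, and accept a gene as inhibitory if either assay is reproducibly positive.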